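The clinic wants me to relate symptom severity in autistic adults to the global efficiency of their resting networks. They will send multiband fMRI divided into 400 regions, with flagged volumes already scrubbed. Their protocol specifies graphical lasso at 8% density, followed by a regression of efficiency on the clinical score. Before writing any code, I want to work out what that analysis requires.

If people with higher scores move more, I could mistake movement for a clinical finding. I know that in young adults with 90 regions, graphical lasso metrics correlate with motion at around 5–25% density despite 24-term correction. There, making the global signal a node achieves nothing, while regressing it out first reduces the correlations. Nobody can promise me the same with 400 regions, scrubbing and this population, so I'll measure it.

I'll make two sets of series, one as delivered and one with the across-region mean regressed from every region. For each set, I'll tune individual penalties to 8% and correlate efficiency with mean framewise displacement across participants.

A near-zero correlation with a narrow interval in the delivered set would let me stay with the protocol. Anything else sends me to the regressed set, provided it does lower the correlation.

Even then, I won't have shown that its networks are more faithful. I'll send the clinic both severity slopes, each with its residual motion correlation, and point out any disagreement.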